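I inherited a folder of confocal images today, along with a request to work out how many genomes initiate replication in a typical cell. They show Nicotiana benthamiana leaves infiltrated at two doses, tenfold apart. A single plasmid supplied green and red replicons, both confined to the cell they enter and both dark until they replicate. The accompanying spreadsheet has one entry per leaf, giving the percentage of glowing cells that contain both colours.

With independent Poisson founders, the fraction of red cells lacking green is exp(−λg), where λg is the mean number of green founders. The reverse holds too, so I can measure each colour's contribution separately.

I need to, because replicons that arrive together need not establish equally often. If one lags, doubles become rarer and the bottleneck looks tighter. By the model, 30% doubles means about 1.2 founders at even shares but 2.0 if one colour supplies a fifth. The spreadsheet therefore gives me only a lower bound.

I will rescore every leaf for green-only (G), red-only (R) and double (B) cells. Then λg = ln(1 + B/R), λr = ln(1 + B/G), the total is λ = λg + λr, and the green share is λg/λ. Each repeat keeps its own share, and I will bootstrap whole leaves for intervals. An empty single-colour class would leave λ without an upper bound.

Finally, I will compare doses, since a steady λ would argue against delivery being limiting.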